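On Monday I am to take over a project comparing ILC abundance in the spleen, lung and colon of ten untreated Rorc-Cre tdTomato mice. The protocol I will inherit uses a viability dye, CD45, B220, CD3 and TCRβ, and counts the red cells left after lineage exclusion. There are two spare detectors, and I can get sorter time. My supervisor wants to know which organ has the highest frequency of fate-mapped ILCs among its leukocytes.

One of those spare detectors has to go to CD5. T cells turn red in these mice too, and they are so numerous that a small proportion escaping CD3 and TCRβ exclusion can swamp the ILCs. I should allow for nearly half of the colon gate being T cells, and something like three quarters in lung and spleen. Such uneven inflation could change the ranking I am being asked for.

I have a hunch that some are activated cells that have pulled their receptor off the surface, though I wouldn't bet on that over plain weak staining or where we draw the gates. I can remove them without settling it.

First, I will stain CD5 with the other surface markers, keeping it out of any shared dump channel so I can see what it catches. Each tissue gets a fluorescence-minus-one tube.

Second, I will work down through live cells, singlets, CD45-positive cells, cells lacking B220, CD3 and TCRβ, and tdTomato-positive cells.

Third, I will plot CD5 for what remains, setting the divider with the control tube and that sample's ordinary T cells.

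Fourth, I will take the positive fraction, f, for every sample and multiply its apparent frequency by (1 − f). If f were 0.75, I would keep a quarter. I am assuming that all the positives are contaminants and all the rest are ILCs.

One way to check that is to sort both splenic fractions for Trac and Trdc quantitative PCR, alongside αβ T cells, γδ T cells, monocytes and ILCs from RAG1-deficient reporters. I expect plenty of Trac in the discarded cells and only a little of either transcript in those I keep.

If my supervisor wants current ILC3s, I will need RORγt staining as well, since the red label never switches off. For the present question, I will rank the organs by their CD5-negative frequencies.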